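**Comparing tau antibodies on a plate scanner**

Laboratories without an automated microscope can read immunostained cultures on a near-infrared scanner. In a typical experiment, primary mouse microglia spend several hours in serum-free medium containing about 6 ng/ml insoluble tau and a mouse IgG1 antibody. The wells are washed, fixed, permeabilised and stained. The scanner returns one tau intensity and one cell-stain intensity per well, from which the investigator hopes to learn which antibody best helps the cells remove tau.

The intensity of a well is a balance between tau taken in and tau broken down. Engagement of Fcγ receptors favours lysosomal breakdown, so an effective IgG1 can leave only one-third to two-thirds of the control signal. When engagement is prevented, complexes appear to enter anyway and persist, and the signal may double. Treating intensity as uptake can thus put a panel in reverse order. The appropriate score is tau lowering.

Begin by incubating tau with 0.01–10 µg/ml antibody for 30–45 minutes at 37°C. Provide matched isotype, tau-only and untreated wells. Use a time course to find an endpoint at which control tau stands well clear of scanner background. Even an early endpoint cannot be assumed to exclude degradation.

Stain with a non-mouse antibody recognising a distant epitope. Subtract the untreated background and divide by the cell signal to obtain S, checking that viability is comparable. Within each preparation, calculate R = S(candidate)/S(isotype). Rank by 1 − R across doses and three preparations.

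A faint well might also reflect blocked entry or a concealed epitope, so each hit needs three checks. First, use an effectorless variant, or apply anti-CD16/CD32 from 1.5 hours beforehand, titrating to about 3 µg/ml. Rebound with unchanged variable domains argues against concealment. Second, titrate bafilomycin A1 or chloroquine from one hour beforehand, with and without antibody. Recovery implicates lysosomes, but gives no clean uptake score and does not separate basal from antibody-driven breakdown. Third, confirm acidic delivery with pHrodo-labelled antibody in live cells on a suitable reader. Include wells lacking tau, since free antibody also enters. If uptake itself matters, assay tau depletion from the medium.

The supporting evidence covers few antibodies and one culture system, so these checks must establish the direction on the scanner. Epitope loss proves neither complete digestion nor benefit in an animal.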